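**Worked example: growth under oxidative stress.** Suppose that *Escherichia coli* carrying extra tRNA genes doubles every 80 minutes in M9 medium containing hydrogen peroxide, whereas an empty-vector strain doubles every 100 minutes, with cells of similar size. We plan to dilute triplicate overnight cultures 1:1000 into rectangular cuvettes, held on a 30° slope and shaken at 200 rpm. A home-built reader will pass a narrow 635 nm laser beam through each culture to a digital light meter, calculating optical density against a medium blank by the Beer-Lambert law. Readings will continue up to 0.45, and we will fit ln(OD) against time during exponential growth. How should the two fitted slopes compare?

Your reader measures light that cells scatter out of the beam, so the first thing to consider is whether that loss stays proportional to cell density. Some forward-scattered light will still reach the meter, and the tilt changes the path length, so your OD may differ from a spectrophotometer's. With fixed geometry and similarly sized cells, though, these effects multiply OD by a constant, which changes the intercept of ln(OD) and leaves the slope alone.

Only a density-dependent error would alter the slope. Multiple scattering causes one, but it is usually small below 0.45, where about 35% of the light is still transmitted. Neither M9 nor peroxide absorbs appreciably at 635 nm. Even a 5% shortfall at the top of a fit spanning three doublings would lower the slope by only about 2.5%, and it would affect both strains similarly over the same OD range. That is far too little to hide a 25% difference.

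An additive offset from blank drift, room light or bubbles matters most just after the 1:1000 dilution, when there is almost no signal. Keep the beam below the moving meniscus, shield the meter and fit from roughly OD 0.05 to 0.4, where the log plot is straight. The cells will also consume peroxide as they grow, but your stated doubling times already describe their growth in this medium, so the prediction holds for the interval over which those times apply.

Each slope should equal ln(2) divided by the doubling time. You should get about 0.0087 per minute (0.52 per hour) for the strain with extra tRNA genes and 0.0069 per minute (0.42 per hour) for the empty-vector strain. The tRNA strain's slope should therefore be 1.25 times the control's, or 25% steeper.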